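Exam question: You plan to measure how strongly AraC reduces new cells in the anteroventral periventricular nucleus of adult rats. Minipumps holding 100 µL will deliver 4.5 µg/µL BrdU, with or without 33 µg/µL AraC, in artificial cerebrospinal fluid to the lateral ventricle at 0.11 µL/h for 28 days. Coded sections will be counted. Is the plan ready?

Model answer: The pumps will not run dry, since 28 days uses only about 74 µL.

Both drugs must get from a fluid space into tissue, and substances cleared as they spread can fail to reach cells far from their source. This is probably why ventricular BrdU and AraC appear to miss the rat medial amygdala.

Such failure requires distant progenitors, however. This nucleus borders the third ventricle, and the stated regimen is known to label and reduce new cells there.

The plan is ready. Co-infuse as written, delivering about 12 µg of BrdU daily, plus 87 µg of AraC in treated rats, and report knockdown as 1 − (mean AraC count ÷ mean control count).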